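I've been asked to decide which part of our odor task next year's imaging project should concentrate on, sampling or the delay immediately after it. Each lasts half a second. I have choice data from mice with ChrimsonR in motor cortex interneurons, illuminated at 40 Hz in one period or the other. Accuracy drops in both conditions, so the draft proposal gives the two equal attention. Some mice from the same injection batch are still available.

I can't rank the periods until I know when cortex was actually off. At 40 Hz, inhibition could persist well beyond what channel and synaptic kinetics predict. Both deficits might therefore come from the delay. Even a clean intertrial control wouldn't settle that.

Around 10 Hz may silence fully, though the evidence is slim enough that I need my own recordings. I'll put an optrode in the remaining mice while they're awake and compare 5, 10, 20 and 40 Hz, using 2 ms, 635 nm pulses at 2 mW from the cable. I'll include our exact old settings too. About twenty repeats each should do, with 4 s of baseline, a 0.5 s train and several seconds afterward.

I want the lowest rate where one minus train firing over baseline approaches one in suppressed units, the gaps stay quiet, and recovery occupies little of the delay. Then I'll repeat the behavior at that rate. If the sampling deficit survives, sampling stays in the proposal. If only the delay deficit survives, I'll recommend concentrating there.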